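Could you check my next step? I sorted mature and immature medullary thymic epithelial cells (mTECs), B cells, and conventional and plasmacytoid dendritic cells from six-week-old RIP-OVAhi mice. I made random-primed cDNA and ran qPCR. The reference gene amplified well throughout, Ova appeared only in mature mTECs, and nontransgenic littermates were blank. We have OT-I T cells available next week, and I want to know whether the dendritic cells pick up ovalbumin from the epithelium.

Go ahead with the usual presentation assay. Extra RNA work becomes necessary when the proposed recipient cells are themselves positive by qPCR. That is expected in RIP-mOVA thymus, where several antigen-presenting subsets give Ova signal, possibly because ordinary cDNA includes antisense transcripts. Your mice are RIP-OVAhi, and your own survey shows the restriction expected of that line. Random primers copy both strands, so separating them would add little for cells that are already negative.

1. Sort fresh dendritic cell subsets, gating out epithelial cells, and check their purity.
2. Culture each subset with dye-labeled OT-I cells without adding peptide.
3. Include matching nontransgenic dendritic cells as negatives and separate peptide-pulsed wells as positives.
4. Measure T cell division after about three days.

If dendritic cells with no detectable transcript stimulate the T cells above the nontransgenic background, you can conclude that they acquired the antigen. Ovalbumin is secreted in this line, so the result will not establish how a membrane-bound antigen is passed on.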